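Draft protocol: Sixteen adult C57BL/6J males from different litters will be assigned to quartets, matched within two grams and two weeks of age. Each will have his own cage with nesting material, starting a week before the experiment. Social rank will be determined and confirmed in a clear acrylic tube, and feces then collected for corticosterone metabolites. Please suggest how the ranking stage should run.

Comments: Body size is the usual objection, but your matching takes care of it. What concerns me is that these groups exist only on paper. Where individuals have no past dealings, a momentary contest probably has little to detect and does little to settle matters. With tube meetings alone, ranks may cross throughout the first week, and hormone values would be sorted under labels that could change tomorrow. Findings vary among labs, so both supply territorial experience and verify the outcome:

1. Stage twelve resident-intruder encounters per quartet over about six days, each pair meeting in both home cages for 30 to 60 minutes under dim red light.
2. Calculate each male's fraction of the pair's defensive time. High fractions predict low rank, while attacks and weight are unhelpful.
3. Run two tube round robins daily for at least seven days, reversing the order in the second.
4. Collect samples once stability exceeds chance and ranks have lasted four round robins.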